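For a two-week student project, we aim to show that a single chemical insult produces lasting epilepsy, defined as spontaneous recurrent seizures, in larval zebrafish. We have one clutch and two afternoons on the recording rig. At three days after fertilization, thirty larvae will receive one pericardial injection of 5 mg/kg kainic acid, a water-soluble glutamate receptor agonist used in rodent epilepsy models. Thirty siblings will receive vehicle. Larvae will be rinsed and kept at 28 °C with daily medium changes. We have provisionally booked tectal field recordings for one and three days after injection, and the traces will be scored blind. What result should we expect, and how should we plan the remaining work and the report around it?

My first expectation comes from rodents, where kainate causes acute seizures, is cleared, and leaves a brain that later seizes by itself. That reading depends on the drug having gone, so I need to work out where it goes in a larva.

The injection puts it beside the heart and into the circulation. At three days the blood-brain barrier is immature, so failure to reach the brain seems unlikely. Next comes the rinse, which removes only what is outside. Kainate is charged, so it should cross skin poorly, and I know of no rapid metabolic route for it. The larva has a simple, newly working kidney and barely developed gills. Water solubility helps a rodent excrete the drug, but here much of the dose could stay inside for days, however often the medium is changed.

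At one day, then, the electrode may be recording a brain still exposed to a convulsant, and the same could hold at three days. I think epileptiform discharges in treated larvae are likely, quite possibly at both sessions. Retention is a risk I cannot quantify, but it would produce the very result I hoped to call epilepsy.

Do the controls separate these explanations? Vehicle siblings account for injection injury and electrode artefacts, and blinding handles scoring bias, but neither addresses residual drug. A glutamate antagonist would not settle it, since it could suppress true epileptic seizures too. Recording slightly later would still leave clearance assumed.

I need to measure the drug itself. I will keep both afternoons, record separate larvae from each group, and freeze rinsed pools just after injection and at each session for kainate measurement by mass spectrometry, if a facility can run them. Substantial residue would leave spontaneity unproven, while its absence alongside recurrent seizures would support epilepsy.

Since that assay may not fit into two weeks, I will plan the report around recurrent epileptiform activity up to three days after injection in one clutch, stating that continued kainate exposure has not been distinguished from lasting epilepsy.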